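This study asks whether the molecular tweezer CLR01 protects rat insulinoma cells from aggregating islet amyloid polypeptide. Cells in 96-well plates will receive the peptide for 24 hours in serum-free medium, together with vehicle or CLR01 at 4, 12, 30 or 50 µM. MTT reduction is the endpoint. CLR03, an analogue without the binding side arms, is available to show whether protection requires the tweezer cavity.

Eligible comparisons will be fixed before protection is analyzed. Pairing the compounds at every dose could exaggerate specific rescue, because any injury from CLR03 would widen the gap between them. In serum-free human fibroblasts, CLR03 can depress 24-hour MTT viability above 16.7 µM, whereas CLR01 is tolerated at 50 µM. That boundary has little supporting evidence and may differ in rat cells.

We will therefore titrate each compound without peptide, using the study's density, medium and duration, with several doses between 15 and 50 µM. Nuclei will also be counted, since MTT reflects metabolism. Each compound's ceiling will be the highest dose up to which both measures remain at least 90% of vehicle.

The primary specificity analysis will compare equal concentrations within both ceilings, with lower doses added if necessary. Higher CLR01 doses will be compared with peptide plus vehicle, alongside peptide-free viability wells. A lower CLR03 dose will not serve as their match. If protection emerges only at those higher doses, we will report its cavity dependence as untested.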